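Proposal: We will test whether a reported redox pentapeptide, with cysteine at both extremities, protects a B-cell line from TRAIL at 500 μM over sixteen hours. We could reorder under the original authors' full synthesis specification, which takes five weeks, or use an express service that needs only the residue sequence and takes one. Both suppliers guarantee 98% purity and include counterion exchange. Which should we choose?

Review: The obvious fear is that a rushed synthesis will be dirtier, but the purity guarantees are identical. The routes really differ in how much information reaches the chemist. A full specification carries over every modification, while a sequence alone silently resets them to the defaults, and purification can't turn one compound into another.

The express product will have free termini. For short peptides ending in cysteines, that can reverse the effect on lymphocytes: the acetylated, amidated form protects, and the uncapped form can do severe damage. Little detail is available about this toxicity, including which end is responsible. Still, at 500 μM I would anticipate poor survival with the express peptide, and we might wrongly decide that protection doesn't extend to our B cells.

Take the first route, after confirming that the specification includes an N-terminal acetyl and a C-terminal amide. Order a serine analog with the same caps, though its harmlessness won't vouch for the cysteine peptide. When the certificates have been checked, expose the line to reduced peptide alone at 10 to 600 μM for sixteen hours. Take forward into the TRAIL experiment only doses that preserve around 90% viability or higher.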